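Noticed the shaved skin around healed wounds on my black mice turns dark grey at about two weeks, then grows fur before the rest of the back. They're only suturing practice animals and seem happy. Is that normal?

Yes, that's normal. Wounding nudges nearby resting hair follicles into their growth phase, called anagen. In black mice, the pigment in back skin comes from the follicles, which make melanin only while growing hair. Resting skin therefore looks pink, then turns grey to black just before the fur emerges. Two weeks is typical, and the rest of the shaved back will catch up when its own cycle restarts, which can take several weeks.

They need no treatment, and you can carry on as planned. Flat, supple grey skin that sprouts fur is healthy. You would only need the vet if a patch became hard and leathery, swollen, ulcerated or wet.

If you practise on them again, choose pink areas where you can, because the dark skin is thicker and tends to bleed more. For any future healing study, mice about seven to nine weeks old usually have uniformly resting back skin, which helps because hair cycle stage affects closure speed.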